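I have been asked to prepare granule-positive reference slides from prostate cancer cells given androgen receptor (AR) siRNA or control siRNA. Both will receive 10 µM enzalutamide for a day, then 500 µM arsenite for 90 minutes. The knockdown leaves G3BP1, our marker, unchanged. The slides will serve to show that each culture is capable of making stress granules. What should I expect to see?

The obvious worry is that knockdown might deplete the marker, but G3BP1 is unaffected.

What catches my eye is the single heavy stimulus, since a response driven to its maximum can hide a weakened contributor. That happens with AR. Enzalutamide lets these cells form granules at about 20 µM arsenite, which does nothing alone, and there knockdown cells lag at 30 to 60 minutes before catching up around 75. Above 100 µM the lag vanishes, probably because the stress overrides AR's help.

That masking misleads only if I take matching slides to mean that AR contributes nothing. These slides ask whether granules can form at all, and a slower cell that gets there still answers yes. I expect plentiful granules in both cultures. I will use 500 µM for 90 minutes as planned, stain for G3BP1, and record whether each culture is capable of assembly.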